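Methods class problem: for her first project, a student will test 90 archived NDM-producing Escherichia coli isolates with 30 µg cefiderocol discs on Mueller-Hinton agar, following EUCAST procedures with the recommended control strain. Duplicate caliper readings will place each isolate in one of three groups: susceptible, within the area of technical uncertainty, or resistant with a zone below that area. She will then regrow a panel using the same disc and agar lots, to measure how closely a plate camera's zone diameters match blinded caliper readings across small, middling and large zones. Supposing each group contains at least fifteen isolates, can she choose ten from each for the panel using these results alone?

I need to keep track of what the first measurements are used for. They only decide which isolates enter the panel. The comparison itself is between a camera and calipers reading the same newly grown plates.

My first worry is that cefiderocol zones are sensitive to the medium and inoculum, and that disc results near the breakpoint predict MICs poorly. That would matter if she were claiming true susceptibility, but she needs only a spread of diameters, so broth microdilution would add nothing. Keeping the same disc and agar lots, with the control strain in range, should preserve that spread reasonably well.

Next I consider what happens on regrowth. Some isolates will shift by a millimeter or two and cross a group boundary, and those picked for extreme readings will tend to drift inward. An occasional isolate might even lose its NDM plasmid and give a much larger zone. In each case, though, both methods see the changed zone. The original reading never enters their difference, so neither regression to the mean nor biological change creates a false disagreement. It would take wholesale shifts to empty one part of the range.

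Colonies within zones and indistinct edges could make the camera and the reader disagree. However, those are real features of cefiderocol plates, and how the camera handles them is part of what she is measuring. Selecting by diameter does not deliberately exclude them.

Finally, I wonder whether the groups cover enough range. The uncertainty band is narrow, and susceptible NDM producers may sit fairly close to it. Still, the three groups necessarily supply zones below, within and above that band, and she already has the diameters to spread her choices within each. With at least fifteen per group, there are enough candidates.

I see no appreciable risk in selecting from these results alone. She can choose ten from each group and proceed as planned.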